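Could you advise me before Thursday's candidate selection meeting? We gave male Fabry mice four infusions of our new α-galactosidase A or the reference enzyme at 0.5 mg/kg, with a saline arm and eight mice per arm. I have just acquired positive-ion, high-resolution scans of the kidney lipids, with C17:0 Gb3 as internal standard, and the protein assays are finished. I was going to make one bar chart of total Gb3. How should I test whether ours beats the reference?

Split that chart into three. Infused enzyme leaves kidney Gb3 with one or two extra hydroxyls essentially unchanged, so totals could conceal even a twofold advantage.

Search your scans for each ordinary species and its partners at +15.9949 and +31.9898 Da. After standard and protein normalization, add up each class within each mouse. Test your candidate on non-hydroxylated Gb3, quoting the candidate/reference ratio of geometric means and its confidence interval. Show both hydroxylated classes and the total as percentages of saline, so that nobody mistakes a win for a cleared kidney.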